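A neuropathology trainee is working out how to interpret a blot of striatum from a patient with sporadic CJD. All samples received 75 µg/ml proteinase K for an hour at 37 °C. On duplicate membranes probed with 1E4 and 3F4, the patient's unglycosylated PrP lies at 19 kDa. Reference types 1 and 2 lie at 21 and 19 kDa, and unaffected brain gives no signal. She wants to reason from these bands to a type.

A typing blot shows only those fragments that both survive the protease and bind the antibody. The reading follows from this.

1. Thorough digestion removes normal PrP and weakly resistant material, leaving the resistant core of PrP^Sc.
2. The two types are cleaved at different positions, so their unglycosylated cores differ. Type 1 leaves about 21 kDa, and type 2 leaves about 19 kDa.
3. Size therefore identifies type, provided the visible band is that resistant core.
4. This condition can fail with 1E4 at 5–10 µg/ml, where type 1 or protease-sensitive abnormal PrP may display 19 kDa. A possible explanation is that the antibody prefers a short fragment that stronger digestion would remove.
5. The informative band is consequently the one remaining above 25 µg/ml, at a dose where the references behave properly.

Here the dose was 75 µg/ml, both references are in their proper places, and unaffected brain is blank. The condition in step 3 is met, and 3F4 agrees with 1E4. The trainee should apply the ordinary size rule and record type 2, with no further digests.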